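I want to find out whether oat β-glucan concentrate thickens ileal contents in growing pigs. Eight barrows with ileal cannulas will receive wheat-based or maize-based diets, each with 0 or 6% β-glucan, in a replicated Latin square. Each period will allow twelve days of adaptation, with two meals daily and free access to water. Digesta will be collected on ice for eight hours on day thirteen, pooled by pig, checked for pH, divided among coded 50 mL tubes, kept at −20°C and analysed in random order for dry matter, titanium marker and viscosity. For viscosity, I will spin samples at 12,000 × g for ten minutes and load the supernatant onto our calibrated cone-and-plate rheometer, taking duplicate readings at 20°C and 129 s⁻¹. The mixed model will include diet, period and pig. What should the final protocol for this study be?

The design itself looks sound to me. Eight pigs in two squares give within-animal comparisons, twelve days should clear carryover, and dry matter will help me recognise dilution by drinking. Reading at 20°C and one shear rate will not reproduce viscosity inside the pig, but it should rank the diets fairly.

I am less comfortable with sending every tube to the freezer. That routine suits digestibility work, because titanium and dry matter are indifferent to the sample's physical state. Supernatant viscosity depends on long polymers staying dissolved. As a 50 mL tube freezes slowly, β-glucan becomes concentrated between ice crystals and can form aggregates that do not redissolve on thawing, especially once digestion has shortened the chains. My 12,000 × g spin would then discard the very material I want to measure. I cannot say how large the loss would be, but it would probably fall hardest on the supplemented diets and could erase a real effect. Coding, random order and duplicate readings would reveal none of this.

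Reheating thawed samples is no dependable rescue, since it could extract polymer that was never dissolved in the gut. Microbial and wheat enzymes might also cut β-glucan after collection, but ice should slow them adequately provided I do not hold samples overnight.

I will keep the diets, collection and mixed model, and measure viscosity on fresh, never-frozen digesta on day thirteen. Once each pig's pool is mixed, I will take a coded aliquot, spin it cold and read the supernatant in duplicate at the planned settings, in random order and within about two hours. That means booking the rheometer for eight samples on each of four collection days. The tubes for dry matter and titanium can still go to −20°C.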